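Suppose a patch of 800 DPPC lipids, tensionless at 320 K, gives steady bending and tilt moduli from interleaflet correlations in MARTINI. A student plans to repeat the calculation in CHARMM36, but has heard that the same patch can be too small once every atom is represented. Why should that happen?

The leaflets stop undulating together at a lower wavevector, qd: about 0.8 nm⁻¹ in CHARMM36 against 1.1 in MARTINI. Stiffer coarse-grained tails are one conceivable reason, as are thickness fluctuations, interleaflet packing and fitting trade-offs with the tilt modulus.

A box of side L offers only q = (2π/L)√(i² + j²), for integers i and j. Fit qd in CHARMM36 and count distinct nonzero values below 0.9qd. This 16 nm patch should give two, however long it runs, and four is the minimum. If that count holds, try about 1,800 lipids and test the moduli for stability.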